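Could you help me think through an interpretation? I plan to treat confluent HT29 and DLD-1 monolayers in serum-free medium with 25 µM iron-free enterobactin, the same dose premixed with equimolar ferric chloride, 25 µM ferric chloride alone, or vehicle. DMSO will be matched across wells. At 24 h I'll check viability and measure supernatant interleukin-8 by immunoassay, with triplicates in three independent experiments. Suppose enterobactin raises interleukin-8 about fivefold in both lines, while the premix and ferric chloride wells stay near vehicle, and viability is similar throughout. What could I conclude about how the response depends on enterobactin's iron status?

The interpretation rests on the premix, so it is worth asking whether one equivalent of iron is enough to occupy the enterobactin. Each molecule supplies all six coordination sites for one ferric ion and binds it with extraordinary affinity at culture pH, so 1:1 is the right ratio. A stock error of 5 to 10% might leave roughly 1 to 2.5 µM unloaded, compared with 25 µM in the iron-free wells. Any such remainder would also push the premix towards the iron-free response and shrink the contrast. Since your premix sits near vehicle, incomplete loading isn't affecting the result.

The other controls support the same reading. Ferric chloride alone leaves baseline secretion unchanged, matched DMSO accounts for the solvent, and similar viability makes cell death or loss a poor explanation for a fivefold difference. Agreement across three independent experiments in two lines means the effect is reproducible and isn't peculiar to one line.

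You could conclude that, at 25 µM over 24 hours, enterobactin stimulates interleukin-8 secretion from HT29 and DLD-1 cells in its iron-free form, and that loading it with iron essentially abolishes this activity. The response therefore depends on an unoccupied iron-binding site, with chelation of iron available to the cells as the most likely explanation.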